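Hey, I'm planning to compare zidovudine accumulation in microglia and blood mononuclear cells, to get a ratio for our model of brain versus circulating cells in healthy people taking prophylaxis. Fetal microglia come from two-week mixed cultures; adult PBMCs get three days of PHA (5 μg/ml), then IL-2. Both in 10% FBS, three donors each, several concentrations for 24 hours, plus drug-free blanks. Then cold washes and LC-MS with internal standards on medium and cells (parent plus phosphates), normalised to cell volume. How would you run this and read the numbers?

The reagent I'd look at hardest is PHA. Besides keeping your PBMC cultures growing with IL-2, it drives T cells into cycle and strongly induces thymidine kinase 1, which traps zidovudine as its monophosphate. Circulating lymphocytes in healthy people are mostly resting and have very little of this enzyme. Blasts can accumulate roughly tenfold to a hundredfold more phosphates, whereas their volume rises only severalfold, so normalising won't rescue the comparison.

Serum also supplies competing thymidine and shifts microglia away from their resting state. Using one lot evens out the thymidine supply, though cultured fetal microglia remain an approximation of adult brain. Cold washes can leak parent drug while retaining the charged phosphates, so keep them brief or spin through oil. That loss should matter less than activation.

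As planned, your microglia-to-PBMC ratio will probably be substantially too low for healthy people. I'd use fresh, unstimulated PBMCs without IL-2 as the denominator, keeping PHA blasts as a separate arm and checking Ki-67 in both cell types. Include clinically relevant concentrations around 0.1 to 5 μM, and measure each preparation's volume. Report parent and each phosphate separately, because monophosphate dominates the total while triphosphate is the active form. Use the triphosphate ratio against resting PBMCs in your model, accounting separately for lower extracellular exposure in brain.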